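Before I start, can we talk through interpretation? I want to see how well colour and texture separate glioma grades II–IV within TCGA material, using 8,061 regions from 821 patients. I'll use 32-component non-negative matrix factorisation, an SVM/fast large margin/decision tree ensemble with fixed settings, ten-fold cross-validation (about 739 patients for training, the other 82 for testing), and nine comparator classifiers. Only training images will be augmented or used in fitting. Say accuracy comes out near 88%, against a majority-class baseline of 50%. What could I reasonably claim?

The first thing I'd look at is the split, because regions from one tumour resemble each other. You're dividing by patient, fitting and augmenting only on training images, and keeping the settings fixed, so the test cases are properly unseen.

Could training on 90% and testing on just 82 patients flatter the result? Individual folds will wobble by a few points, but every patient is tested once, so the overall estimate rests on all 821. Treating patients as the independent units gives a rough 95% margin of two to three points. The large training fraction simply approximates a model trained on the whole cohort. Another split might shift the figure slightly, but it couldn't explain a 38-point lead over baseline.

So you could reasonably claim that colour and texture separate grades II–IV well within TCGA material, with about 88% accuracy on held-out patients' images under ten-fold cross-validation, against a 50% baseline. Report that with the spread across folds and the nine comparators' results on the same splits.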